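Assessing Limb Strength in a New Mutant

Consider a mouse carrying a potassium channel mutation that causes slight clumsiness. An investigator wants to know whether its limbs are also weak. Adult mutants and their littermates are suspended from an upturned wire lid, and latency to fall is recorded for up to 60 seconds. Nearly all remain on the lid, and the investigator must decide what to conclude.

These times leave strength unresolved. Healthy mice clamber about a lid, but impaired mice can hang equally long by keeping still, using their hind paws as hooks and curling their tails around the wire. Even a narrow confidence interval for latency is therefore compatible with severe weakness.

Score movement time and both anchoring behaviors from video. When strategies differ or most animals reach the cutoff, remove the extra holds by using a single metal rod. It should be 3 mm thick and about 90 cm long, supported by posts some 60 cm above padding.

Allow three trials, each ending at a fall, arrival at a post or 60 seconds. The last two outcomes are successes. Record time, hind paw lifting and travel. Capable mice swing their hindquarters up and move along, whereas impaired mice tend to hang by the forelimbs. Compare each trial separately with Welch's test, or use censoring when successes are frequent.

Because the supporting evidence comes from one line, verify that practiced controls succeed and that footage agrees with the times. Failure may reflect poor coordination or trunk control as well as weakness.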